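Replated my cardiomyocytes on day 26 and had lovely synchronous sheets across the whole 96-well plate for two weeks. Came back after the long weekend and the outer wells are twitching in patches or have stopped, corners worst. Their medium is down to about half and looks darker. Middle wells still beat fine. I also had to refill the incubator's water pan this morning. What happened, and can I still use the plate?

This is almost certainly evaporation. The low water pan let the humidity fall, and edge wells, especially corners, dry fastest. Losing half the volume roughly doubles the osmolality, which is plenty to stop cardiomyocytes beating, and concentrates the phenol red.

The middle wells are probably usable. Compare their volumes with what you added, particularly in the second ring, and check beat rates against last week's. If you have an osmometer, keep wells within about 10% of fresh medium. Feed them and wait 48 hours before taking new baselines.

To rescue the outer wells, bring the osmolality down gradually, since a sudden drop swells the cells. Replace the missing volume with warm medium in three or four additions over an hour, then do two half changes before returning to normal feeding. Some may resume within two or three days, while those still patchy or detaching are lost. Even recovered wells are best kept for practice. If the losses remove a treatment group or your controls, repeat the experiment.

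For future plates, use the inner 60 wells, fill the perimeter with 200 µL of sterile PBS, and top up both the medium and the pan before long weekends. Check the other plates in that incubator today too, along with the door seal if the pan emptied unusually fast.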